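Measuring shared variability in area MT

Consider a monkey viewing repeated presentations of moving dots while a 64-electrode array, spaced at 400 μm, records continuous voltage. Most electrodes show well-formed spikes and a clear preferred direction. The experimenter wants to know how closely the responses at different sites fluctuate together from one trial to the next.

Most people would filter, subtract the median and threshold. However, lingering shared background can cause joint crossings that exaggerate correlations without spoiling waveforms.

Whiten the preprocessed voltage X first, using W = E(Λ + εI)^(−1/2)Eᵀ, where EΛEᵀ is its channel covariance and ε is a small stabilizer. Exclude events exceeding 3σ in WX and derive W again, so that it reflects background alone. Apply it to all of X and threshold around −6σ.

Because the benefit is sparsely documented, compare ±0.5 ms coincidences and rate-matched correlations with and without whitening.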